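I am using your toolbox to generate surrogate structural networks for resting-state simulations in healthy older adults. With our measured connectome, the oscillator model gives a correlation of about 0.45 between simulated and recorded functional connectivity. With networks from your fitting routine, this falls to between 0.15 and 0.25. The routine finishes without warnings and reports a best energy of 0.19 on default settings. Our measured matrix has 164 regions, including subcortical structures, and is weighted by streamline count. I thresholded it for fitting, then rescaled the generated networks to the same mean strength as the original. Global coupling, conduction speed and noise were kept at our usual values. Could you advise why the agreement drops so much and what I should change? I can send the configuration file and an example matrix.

Most likely, the generated edges connect the wrong regions, especially distant ones. The energy compares distributions of network properties and mainly reflects short-range structure, so it can look good with long edges and hubs misplaced, whereas your correlation depends on specific region pairs. Rescaling also cannot restore streamline weights, and your usual coupling may no longer suit.

Check the fraction of measured edges recovered below 30, from 30 to 90 and above 90 mm, and correlate regional degrees. Check subcortical edges separately, as they may behave differently.

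To separate the causes, binarise your thresholded matrix, rescale it and simulate, sweeping global coupling for both it and the surrogates. If the surrogates recover, coupling was responsible. If only your matrix approaches 0.45, it is edge placement, so try seeding growth with measured long-range, homotopic and subcortical connections. If neither recovers, restore your matrix's weights. Should that help, assign those weights to surrogate edges, strongest to shortest. Otherwise, loosen the threshold.

If you need close regional agreement, partially rewire the measured connectome instead. Do send the configuration and matrix, with region coordinates.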